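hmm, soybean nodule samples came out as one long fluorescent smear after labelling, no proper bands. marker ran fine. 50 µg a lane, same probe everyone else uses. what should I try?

My best bet is oxidised phenolics in the extract. Nodules have plenty, and they crosslink proteins into a smear and can fluoresce themselves, especially if the extract has gone brown (pink is just leghaemoglobin). Grind fresh or snap-frozen nodules in liquid nitrogen and extract in cold buffer with about 2% (w/v) insoluble PVPP and 5 mM DTT, if your probe tolerates it. Spin at 16,000 g for 15 minutes at 4 °C, avoid the pellet and any surface film, and pass the supernatant through a desalting spin column into labelling buffer.

To find the cause in one gel, run extract put straight into hot sample buffer, extract incubated without probe, your usual reaction, and one pretreated with a competing inhibitor. Include a colleague's working lysate with your probe aliquot. Scan it, then stain with Coomassie.

Fluorescence without probe points to plant compounds, while protein smeared even at time zero suggests damage during extraction or carried-over debris. The cleanup above should help with both. If the protein starts sharp but shifts to smaller fragments during incubation, nodule proteases are digesting it. Label for just 15 to 30 minutes, use pink nodules rather than green senescent ones, and only add inhibitors that spare your target class.

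If Coomassie is sharp throughout and the smear needs probe but survives competition, it's nonspecific labelling or free dye. Try a fifth as much probe and 15 to 20 µg per lane, run the dye front off, and wash the gel before scanning. Remeasure protein after desalting too, since phenolics distort the assays and your 50 µg may be well off.

Should it still smear, precipitate after labelling with methanol and chloroform, or use phenol extraction followed by ammonium acetate in methanol for really stubborn samples. The covalent label survives both. Stick with the desalting column for cleanup before labelling, because the enzymes need to be active at that stage.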